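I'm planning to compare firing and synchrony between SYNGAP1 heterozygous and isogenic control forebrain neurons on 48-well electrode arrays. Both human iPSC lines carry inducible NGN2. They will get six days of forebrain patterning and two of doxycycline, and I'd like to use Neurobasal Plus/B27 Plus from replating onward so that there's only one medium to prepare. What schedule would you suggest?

Replate both lines in standard Neurobasal with retinoid-free B27, and hold off on Plus for seven days. Leave the patterning in place, because medium alone won't make them forebrain neurons.

Using Plus from the outset drives these young cells toward a posterior fate even after patterning. They would still spike, and you could end up describing SYNGAP1 loss in the wrong regional background without knowing it. The wait avoids most of that drift and still produces active networks. Prepare the second medium, and change over both base and supplement on day seven.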